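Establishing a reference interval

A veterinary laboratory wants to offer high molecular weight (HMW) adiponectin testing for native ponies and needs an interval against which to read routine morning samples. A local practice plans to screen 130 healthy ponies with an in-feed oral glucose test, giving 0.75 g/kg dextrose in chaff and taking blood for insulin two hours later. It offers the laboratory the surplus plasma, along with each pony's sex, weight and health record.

The laboratory should ask for an extra tube, drawn before the dextrose is fed. The test meal typically raises HMW adiponectin by a fifth to a half within two hours, although total adiponectin appears stable. An interval built from the surplus plasma would probably sit too high, making some healthy resting ponies look deficient.

Withhold hay and concentrates for at least three hours. Collect blood for HMW adiponectin, baseline insulin and glucose immediately before offering the meal, then collect again at two hours for insulin and glucose. Calculate the reference limits from the first samples alone, and print the same feeding conditions on the submission form. A patient's post-test value should never be read against these limits, because the rise can conceal a low resting concentration.

Scaling down the surplus plasma results is no substitute. Some animals show no rise, while mares and lighter animals tend to show larger ones, so no single factor recovers the resting distribution. Ponies that have already been screened should be resampled at rest on another day.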